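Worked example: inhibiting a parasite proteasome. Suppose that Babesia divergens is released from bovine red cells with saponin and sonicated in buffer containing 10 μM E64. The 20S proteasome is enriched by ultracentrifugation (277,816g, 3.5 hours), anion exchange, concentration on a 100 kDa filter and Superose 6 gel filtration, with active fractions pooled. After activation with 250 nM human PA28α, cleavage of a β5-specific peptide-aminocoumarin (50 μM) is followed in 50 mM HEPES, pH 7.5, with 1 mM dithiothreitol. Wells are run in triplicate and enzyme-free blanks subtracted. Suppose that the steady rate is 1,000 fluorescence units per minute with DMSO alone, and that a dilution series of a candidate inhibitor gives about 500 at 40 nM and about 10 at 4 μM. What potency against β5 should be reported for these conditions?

Following the enzyme from its source, the first question is whose proteasome reaches your wells, since bovine red cells have their own and it would co-purify. Saponin, however, releases host cytosol while leaving the parasites to be collected, so most bovine enzyme is discarded before sonication. The spin, filter and columns then retain the roughly 700 kDa particle, and losses affect yield rather than fractional inhibition. A host remnant would need to supply a substantial share of the activity, with different sensitivity, to move the midpoint much.

Next, the substrate could be cleaved by another protease. E64 blocks papain-family enzymes, size selection removes small proteases, and your blanks account for spontaneous aminocoumarin release. The numbers are reassuring too. A single activity half inhibited at 40 nM should retain 1,000/101, or about 10 units per minute, at 4 μM, just as you find. That leaves almost no room for a resistant contaminant.

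Finally, the inhibitor could be depleted by binding to the enzyme. This would matter with active sites in the tens of nanomolar, whereas such assays typically use roughly a few nanomolar or less. The 250 nM PA28α is an activator and adds no catalytic sites.

Report an IC50 of about 40 nM against the β5 activity of PA28α-activated B. divergens 20S proteasome, with about 99% inhibition at 4 μM. Take the final value from the full dilution curve, and state the 50 μM substrate, buffer and incubation time alongside it.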